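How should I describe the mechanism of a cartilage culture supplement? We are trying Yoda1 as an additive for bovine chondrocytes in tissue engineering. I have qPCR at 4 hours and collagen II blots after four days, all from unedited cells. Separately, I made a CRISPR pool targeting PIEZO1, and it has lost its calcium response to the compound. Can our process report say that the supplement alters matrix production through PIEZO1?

Best answer: You first need the qPCR and collagen blots from the edited cells too. A few minutes of calcium recording cannot exclude other actions over four days, even if calcium regulates your marker. Removing PIEZO1 often does erase effects that slow, yet a protein change can partly survive when early transcript responses are clearly weakened. Findings vary among labs and may not transfer to cattle, so check directly.

Culture edited and scrambled-guide cells together in at least three independent runs, across several doses, each with vehicle harvested at the same time. Genotype the pool, verify calcium loss at each passage up to your top dose, and make sure ATP still works.

For each readout, divide the knockout's log fold change over vehicle by the control's. This is the fraction retained, so zero indicates complete dependence and one indicates none. Give an interval, test genotype by treatment with runs matched, and distrust ratios from small control responses.

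Credit PIEZO1 only with the portion lost, backed up by siRNA. Any remainder could come from functional cells in the pool, so calling it off-target requires validated null clones.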